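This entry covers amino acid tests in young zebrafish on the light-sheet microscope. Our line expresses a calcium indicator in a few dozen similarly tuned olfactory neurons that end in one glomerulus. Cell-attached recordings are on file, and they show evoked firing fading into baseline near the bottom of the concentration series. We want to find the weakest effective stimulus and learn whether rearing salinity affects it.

The usual practice is to stop diluting where spiking becomes undetectable. That can set the threshold too high, because an extra spike hidden in each cell's spontaneous firing may become visible when dozens of terminals are measured together.

1. Estimate a plausible rate increase, Δr, from the null's confidence interval and the dose-response curve. A null supplies only an upper bound.
2. Measure the across-trial standard deviation of firing rate, σ, and calculate d′ = Δr√N/σ for N axons. Twenty-five axons offer at most a fivefold gain over one cell, before correlations and camera noise.
3. Image below the electrode threshold, since the shift has no established size and must be found locally.
4. Take ΔF/F from the entire glomerulus and average repeats per fish. Subdividing the region sacrifices the gain.
5. Require responses to exceed blank water and grow with dose, which guards against flow artifacts.
6. Obtain spike dose-response curves at each salinity. Presynaptic inhibition, synapse number or calcium handling could mimic or mask a change in receptor sensitivity.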